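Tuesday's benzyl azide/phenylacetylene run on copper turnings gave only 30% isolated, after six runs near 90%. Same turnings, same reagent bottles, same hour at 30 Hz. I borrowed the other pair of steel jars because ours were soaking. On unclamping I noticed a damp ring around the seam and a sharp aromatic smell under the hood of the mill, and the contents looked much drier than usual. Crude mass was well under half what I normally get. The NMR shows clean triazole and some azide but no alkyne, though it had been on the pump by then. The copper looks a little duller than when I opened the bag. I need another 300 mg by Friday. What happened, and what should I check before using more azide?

The borrowed jar almost certainly leaked. Both reagents are liquids, and the damp seam, smell, dry contents and low crude mass all say that they escaped before reacting. Inactive copper would have left much more azide behind, and slight dulling is normal. The missing alkyne tells you little, since phenylacetylene comes off on the pump.

Before using more azide, I would do the following:

1. Clean up the leak. With the mill unplugged and the area ventilated, wear gloves to wipe the clamps, cover and jar exteriors with ethanol, and put the wipes in azide waste. Avoid heating or scraping any residue.
2. Inspect the borrowed jars for a missing, flattened or split gasket, a nicked rim or dirt on the sealing faces. Check whether the halves were swapped between jars, and tell their owner.
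3. Dry your own jars thoroughly and refit the gaskets, checking that soaking hasn't swollen them.
4. Run a blank in your own jar with the usual balls, some salt and ethyl acetate matching your normal liquid volume. Weigh it closed, mill for ten to fifteen minutes at 30 Hz, and reweigh once cool. You want a dry seam, no smell and essentially no loss. If yours leaks too, check the clamp seating and locking, then replace the gasket.

Once it passes, repeat your usual conditions, stopping after five minutes to check the seam. At 90% yield, 300 mg needs about 1.4 mmol, so 1.6 mmol of each reagent gives some margin (213 mg of azide and 163 mg of alkyne). Split that between jars if it exceeds your proven loading.

If you can't get a seal, stir the same amounts overnight in about 6 mL of 1:1 tert-butanol and water with 5 mol% copper sulfate and 15 mol% sodium ascorbate. Dilute with cold water, filter, wash and dry the triazole, and you should still make Friday.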